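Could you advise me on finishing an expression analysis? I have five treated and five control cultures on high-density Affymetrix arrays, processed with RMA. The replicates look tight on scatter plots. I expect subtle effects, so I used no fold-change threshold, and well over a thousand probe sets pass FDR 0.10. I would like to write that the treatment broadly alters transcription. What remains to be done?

First establish whether those differences depend on brightness. RMA can leave intensity-dependent distortion that scatter plots conceal, and it can generate most of a list like yours.

Plot the difference between log2 group means against their average, with a lowess line and your hits highlighted. If the bulk lies along zero, proceed. If it slopes or curves, apply global rank-invariant set normalization.

1. Drop the control probe sets and rank the remaining N within each array.
2. Remove the (N − 5000)/4 with the greatest rank variance across arrays. Do this four times, ranking afresh each time.
3. Compute a reference r for every probe set by averaging the middle half of its values.
4. For each array's log2 values x, fit lowess (span 0.25) to x − r against (x + r)/2. Use only the 5,000 survivors, which protects real one-sided regulation.
5. Subtract the interpolated curve from all of that array's values and retest.

Confirm that the plot straightens and replicate variance drops. Claim a broad response only if it persists, although disappearing does not prove a hit false.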